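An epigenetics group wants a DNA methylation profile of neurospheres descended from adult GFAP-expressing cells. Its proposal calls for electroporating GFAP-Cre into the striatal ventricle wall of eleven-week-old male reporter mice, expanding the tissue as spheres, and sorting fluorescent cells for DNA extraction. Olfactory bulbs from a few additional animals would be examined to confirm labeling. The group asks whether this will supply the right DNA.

**1. What would reach the collection tube?**

Very little would, and it would represent the wrong population. In these mice, electroporation labels surface cells that make only temporary clusters of up to 5-10 cells. The spheres flourish but are unlabeled, so the sorter would discard the very cells the group wants to profile. Nestin and CAG plasmids fail in the same way.

**2. Would fluorescent bulb neurons vouch for the sample?**

No. Electroporated cells yield a few olfactory bulb neurons without yielding spheres. Those neurons could arise from a separate lineage or from a handful of conventional stem cells, and the remedy is identical in both cases.

**3. How should the DNA be obtained?**

Use hGFAP-CreERT2;Rosa26-stop-Tomato mice, accepting that induction marks GFAP-positive cells throughout the niche. Administer two tamoxifen gavages at the approved dose in 9:1 corn oil:ethanol. After seven days, culture the dissociated wall in 20 ng/ml EGF, adding EGF and 2% B27 weekly. Passage at two weeks to expose transient colonies, then extract DNA from red cells sorted out of full-sized spheres.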